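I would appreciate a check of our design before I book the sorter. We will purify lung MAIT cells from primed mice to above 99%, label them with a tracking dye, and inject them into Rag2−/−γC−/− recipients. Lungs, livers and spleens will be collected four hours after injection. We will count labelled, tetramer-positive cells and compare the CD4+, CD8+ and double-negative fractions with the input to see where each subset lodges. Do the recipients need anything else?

Go ahead with the sort and transfer as planned, with no extra treatment. Stray conventional T cells become a problem when they have days or weeks to multiply in an empty host. In those experiments, a short, early course of anti-CD4 plus anti-CD8 clears them while largely preserving the eventual MAIT subsets. Your harvest comes at four hours, which leaves no time for that outgrowth. Record the purity after sorting, gate on live, labelled, tetramer-positive cells, and compare each organ's counts and subset proportions with the input.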